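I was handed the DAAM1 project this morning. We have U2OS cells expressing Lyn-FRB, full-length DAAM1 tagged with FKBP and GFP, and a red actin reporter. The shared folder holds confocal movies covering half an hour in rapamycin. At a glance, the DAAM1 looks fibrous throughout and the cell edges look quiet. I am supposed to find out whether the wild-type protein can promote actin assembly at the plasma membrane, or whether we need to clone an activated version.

Before I blame autoinhibition, I need to know whether DAAM1 ever arrived. Rapamycin can capture only what diffuses to the anchor, and that fibrous pattern suggests actin is holding it back. Overnight treatment would be toxic. Photobleaching would not settle the matter either, because DAAM1 can look mostly mobile and still resist recruitment.

I will add free FKBP in a third color and try rapamycin by itself. If both proteins move, I need no release step. If both stay put, I should troubleshoot the anchor or drug. If free FKBP leaves DAAM1 behind, I need to take the filaments apart temporarily.

1. I will collect baseline frames and warm some wash medium containing 1 µM rapamycin.
2. I will add 1 µM rapamycin and 500 nM latrunculin A together, so DAAM1 is caught as it comes loose.
3. I will image at least once a minute for about 15–20 minutes, watching for micron-sized actin nodes and DAAM1 at the membrane. The nodes last only a few minutes, so those signs decide when I wash.
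4. I will rinse three times within about three minutes using my latrunculin-free rapamycin medium, and leave the cells in it.
5. I will restart imaging at once, since regrowth starts in two or three minutes, and keep going for tens of minutes.
6. I will repeat the pulse and rinses with no rapamycin.

For DAAM1 and actin, my readout is the mean signal in the outermost 1 µm over the cytoplasmic mean. I must also plot each separately, since a dimmer center alone raises that number. Success would mean more edge actin and a poorly rebuilt interior, while controls regrow their cytoplasmic network from asters.

The approach has had little testing, so I may need to adjust doses and timing. It measures recovery, and claiming that DAAM1 itself polymerizes the actin would take further tests, such as an assembly-defective mutant.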